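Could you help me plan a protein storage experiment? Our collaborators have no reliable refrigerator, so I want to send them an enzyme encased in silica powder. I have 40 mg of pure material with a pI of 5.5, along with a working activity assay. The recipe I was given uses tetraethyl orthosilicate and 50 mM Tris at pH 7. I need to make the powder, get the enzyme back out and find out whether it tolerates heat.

Start with 50 mM glycine at pH 7.4, leaving out Tris and additives. In your current recipe, an acidic protein can yield almost nothing because the particles may stay small enough to pass through the filter. Weak attraction to anionic silica is the likely, though unproven, reason. Glycine can capture nearly all the protein, but support for it is limited and pI is only a guide, so begin small.

1. Exchange portions into glycine, your Tris buffer, and Tris with 20 mM calcium chloride as a fallback. Prepare 1 mL of each at 1 mg/mL, plus blanks without protein. Skip magnesium, which can increase the solid while most protein remains uncaptured.

2. Add prehydrolysed tetraethyl orthosilicate at 1:50. Monitor the pH, because glycine holds it poorly.

3. Wait one hour, centrifuge at 14,500 × g and wash with water. Assay the liquids against the blanks. The captured fraction is 1 − (protein mass in supernatant and wash)/(input mass).

4. Scale up whichever condition captures most, regardless of pellet size. Collect on 0.7 μm glass fibre, check the filtrate for protein, wash, and dry for 24–48 hours. Each milligram of protein should make roughly 2.5–3.5 mg of powder.

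5. To release the enzyme, give each milligram of powder one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Acidified fluoride demands hydrofluoric acid precautions, so confirm that your collaborators can handle it. Exchange the buffer afterwards. Allow for about 0.27 mg of protein per milligram of powder, and compare actual recovery with input.

6. Hold both powder and untreated solution at 37 °C for seven days, and separate portions at 95 °C for 2.5 hours. After release, compare them with unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and your activity assay.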